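Low enzyme activity after bacterial gene silencing looks like success. However, the arabinose that switches silencing on can itself suppress a sugar-utilization gene, probably because cells favour one food over another. A control given the same arabinose is then already low, leaving little room to measure silencing.

Control injection sites on horses have a similar weakness. Shaving and scrubbing can cause microscopic ulcers that last for days, so injury from a drug scarcely stands out. In each case, preparing the control produces part of the outcome under test.

**Exercise**

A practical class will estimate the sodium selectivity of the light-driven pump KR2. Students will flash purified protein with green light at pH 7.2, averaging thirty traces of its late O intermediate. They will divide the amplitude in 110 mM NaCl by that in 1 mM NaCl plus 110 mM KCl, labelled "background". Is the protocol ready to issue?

**Solution**

Making this background involves a large addition as well as a removal. When an addition imitates the treatment, the contrast shrinks. KCl corresponds to the arabinose or the shaving, and any O it generates corresponds to the suppressed enzyme or ulcerated skin. Students would understate the sodium response and dismiss a second substrate as background. Unlike arabinose, though, the salt cannot simply be omitted, because ionic strength would fall.

Potassium can be weakly pumped by KR2, and probably yields a small O signal that 1 mM sodium barely produces at this pH. Findings vary between laboratories, so have the class test it. Add a third cuvette containing 1 mM sodium with the bulky, non-transported cation N-methyl-D-glucamine, matching pH and ionic strength. Use this as the baseline, and titrate potassium at fixed sodium if the KCl cuvette exceeds it. Have students report spectral responses only: O can change while transport does not, and its absence is no proof of proton pumping.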